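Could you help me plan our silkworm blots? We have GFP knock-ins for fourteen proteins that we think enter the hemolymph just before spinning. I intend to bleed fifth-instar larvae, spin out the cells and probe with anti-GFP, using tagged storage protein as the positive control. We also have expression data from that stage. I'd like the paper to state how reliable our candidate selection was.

Put your extra effort into more positive control lines. Storage protein is easy to see, whereas tag interference, cleavage and background could hide half or more of your real circulating proteins. That rough figure rests on limited fly evidence, so measure it in silkworms.

1. Obtain at least five established hemolymph proteins tagged like your candidates, covering similar abundances, sizes and processing.

2. Handle every line identically, adding untagged and intracellular GFP larvae. Accept reproducible bands of the predicted size that are absent from the former and exceed leakage from the latter.

3. Calculate sensitivity as s = controls detected/controls tested, retaining every blank. Your miss rate is 1 − s. Report a 95% Wilson interval, which will be wide. If all controls are blank, fix the assay first.

4. Compare your confirmations with 14s. A similar number is compatible with reliable selection. Far fewer suggests wrong candidates or controls that are easier to see.

5. Before blaming low expression, compare transcript levels between detected and undetected lines by Mann–Whitney test. Label every blank "not detected, inconclusive," however strongly the gene is expressed.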